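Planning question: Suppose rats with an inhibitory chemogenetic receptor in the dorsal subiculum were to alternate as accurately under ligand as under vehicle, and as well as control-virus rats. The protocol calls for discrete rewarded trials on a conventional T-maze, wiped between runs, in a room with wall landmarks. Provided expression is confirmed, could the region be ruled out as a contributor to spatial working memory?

Rotate the maze between the sample and the choice before ruling anything out. Dorsal subiculum inhibition yields normal-looking scores with stationary arms, but impairs the same animals when the arms move. Wiping deals only with odor, so if local cues are what sustains performance, the look and feel of each arm would still be available.

Setup: Close one arm of a rotatable cross maze. After a forced run from the south, lift the rat out and turn the apparatus a quarter or half turn, choosing size and direction unpredictably. Close the new north arm and restart from the south. A rat that sampled east must now go west, whichever physical arm lies there.

Preparation: Allow at least 12 days of standard training and four with rotation, at eight trials a day. Keep delay and handling equal.

Interpretation: Look for a virus-by-drug interaction in each task. Calling the deficit rotation-specific also takes a virus-by-drug-by-task interaction.

Action: Amend the protocol so that both groups receive both tasks under ligand and vehicle, in counterbalanced order.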